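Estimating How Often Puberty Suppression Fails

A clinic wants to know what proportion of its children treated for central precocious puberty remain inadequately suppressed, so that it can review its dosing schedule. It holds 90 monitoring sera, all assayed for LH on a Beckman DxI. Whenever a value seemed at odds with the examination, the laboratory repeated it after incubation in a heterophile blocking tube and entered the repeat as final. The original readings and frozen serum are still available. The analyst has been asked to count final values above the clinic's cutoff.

The count must not be made from the final column. On this assay, blocking tubes can generate apparent LH. Most sera move little, but a sizable minority double or more, and a few rise as much as fortyfold. A well-suppressed child can thus be counted as a treatment failure. Because the effect is erratic, no correction factor removes it.

Rebuild the data before counting.

1. Restore every untreated reading, and mark the children whose sera were blocked.
2. Consult the assay insert. The particles carry goat anti-mouse complexes, whose interaction with the blocker's mouse antibodies is the probable, though unproven, cause.
3. Send the questioned sera, untreated, to another platform, such as Roche Cobas. To interpret the blocked values, also run treated and untreated portions on both systems, together with several interference-free controls.
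4. Plot treated/untreated ratios on a logarithmic axis. Give the median, the range, and the fractions doubled and halved. Add a Wilcoxon signed-rank test, bearing in mind that a nonsignificant result leaves room for gross individual errors.
5. Obtain the coefficient of variation (CV) from replicates, and flag changes greater than about 2.8 × CV.
6. Establish the ordinary offset between platforms from untreated pairs, since the clinic's cutoff may not transfer directly.
7. Discard rises seen only on Beckman as probable tube artifacts. Where blocking brings Beckman down into agreement with the other platform, suspect true interference. Refer any remaining disagreement between untreated results to the manufacturer, asking about blockers for interference against goat antibodies or alkaline phosphatase.

Now calculate the proportion from untreated results, classifying questioned sera by the second platform and a cutoff suited to it. List unresolved children separately, and review any dose raised because of a blocked value. Evidence on the artifact's frequency is limited, so only the clinic's own pairs can show how far its count was inflated.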